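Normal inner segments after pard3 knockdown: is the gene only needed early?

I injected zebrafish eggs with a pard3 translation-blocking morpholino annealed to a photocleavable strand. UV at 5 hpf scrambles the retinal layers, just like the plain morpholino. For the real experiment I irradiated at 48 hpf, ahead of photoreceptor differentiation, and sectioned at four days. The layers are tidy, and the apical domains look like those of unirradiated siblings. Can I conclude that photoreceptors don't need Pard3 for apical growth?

That conclusion could mistake leftover Pard3 for a lack of requirement. Differentiation starts around 52 hpf, so you allowed four hours for the morpholino to bind and the existing protein to disappear. Polarity proteins in these cells can need nearly a day, and even a ten-hour head start may do little.

Repeat with UV at about 30 hpf, which is onset minus 22 hours. The retina has yet to form its layers then, but they should be largely spared, probably because residual protein sees them through.

Your 5 hpf result shows that the light works, so concentrate on timing. Run groups at 24, 30, 36 and 42 hpf, and adopt the latest with a strong apical defect and intact layers. The exact lag is poorly established, so stain for Pard3 at 52 hpf before accepting any negative.

Keep those unirradiated siblings through fixation, as caging can leak. Also report photoreceptor counts beside your shape measurements, because irradiating at 30 hpf can cost half or more of the rods.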